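Why should more of a helpful treatment undo its benefit? I have been reading about DNA origami, particles folded from a long strand. Modest sulfur substitution in that strand protects against serum enzymes, but heavy substitution gives misfolded, easily degraded particles, possibly because base pairing weakens.

Expansion microscopy is similar. Cells are anchored to a gel that swells to enlarge them. Dense structures need some anchoring to expand properly, yet prolonged treatment with methacrolein leaves them undersized, probably through overfixation. Both treatments eventually spoil the structure that they serve.

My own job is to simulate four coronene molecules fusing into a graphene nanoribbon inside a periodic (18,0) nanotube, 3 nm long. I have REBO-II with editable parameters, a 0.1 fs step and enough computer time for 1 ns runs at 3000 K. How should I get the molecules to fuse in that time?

I must loosen the C–H bonds that block fusion, and that too is a treatment with a dose. Weakening corresponds to substitution or anchoring, and flatness to correct folding or size. The mechanism is particular to carbon, though. Hydrogen caps the ribbon's edges, so stripping it quickly would give me cages or incipient inner tubes.

Only bonds of roughly 3.7–4.0 eV work. I will raise the attractive C–H exponent β from 1.4344 to 1.54 Å⁻¹, giving 3.8 eV, and leave freed hydrogen in the cell. Then I will scan 1.50–1.57 in steps of 0.01, looking for many hexagons, low nonplanarity and about 0.3 bound hydrogens per guest carbon.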